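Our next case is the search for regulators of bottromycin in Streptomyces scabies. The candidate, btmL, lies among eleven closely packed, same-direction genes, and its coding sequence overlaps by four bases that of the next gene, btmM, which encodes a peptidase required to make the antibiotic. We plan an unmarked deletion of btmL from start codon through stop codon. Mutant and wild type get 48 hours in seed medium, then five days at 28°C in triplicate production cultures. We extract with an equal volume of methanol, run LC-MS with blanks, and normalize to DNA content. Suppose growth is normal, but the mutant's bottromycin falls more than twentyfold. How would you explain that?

Let's draw the junction before interpreting the phenotype. A four-base overlap between same-direction genes normally reads ATGA or GTGA, where the first three bases are btmM's start codon and the last three are btmL's stop. The ribosome-binding site for btmM should sit roughly 5 to 12 bases upstream, inside btmL. So when we delete btmL through its stop codon, we remove btmM's start codon, its ribosome-binding site and any translational coupling. Leaving no marker protects transcription through the cluster, but it doesn't save translation of btmM.

Is that enough for a twentyfold fall? We need output below 5% of wild type, and we should expect little or no functional BtmM. The new junction might happen to supply a start, or an internal codon might serve, but either would need a usable ribosome-binding site and an active product. Nor will leftover enzyme carry us through five days, because the mutant has gone through dozens of generations since the deletion. With a required peptidase missing, the pathway stalls while growth stays normal.

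We could also have picked up an unrelated mutation, since Streptomyces genomes can be unstable. But that needs a chance hit that nearly abolishes this product while sparing growth, whereas the btmM lesion is built into every clone. Extraction or normalization differences might give us roughly twofold, far short of twenty.

Our likeliest explanation is therefore that we have also knocked out btmM, and the drop cannot tell us whether BtmL is a regulator. We should rebuild the deletion in frame, keeping roughly the last 30 to 60 bases of btmL, and complement the original mutant with each gene separately. We expect btmM to restore substantial production and btmL alone to fail. Any deficit that remains with btmM working, and that btmL then corrects, is the part we can assign to BtmL.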